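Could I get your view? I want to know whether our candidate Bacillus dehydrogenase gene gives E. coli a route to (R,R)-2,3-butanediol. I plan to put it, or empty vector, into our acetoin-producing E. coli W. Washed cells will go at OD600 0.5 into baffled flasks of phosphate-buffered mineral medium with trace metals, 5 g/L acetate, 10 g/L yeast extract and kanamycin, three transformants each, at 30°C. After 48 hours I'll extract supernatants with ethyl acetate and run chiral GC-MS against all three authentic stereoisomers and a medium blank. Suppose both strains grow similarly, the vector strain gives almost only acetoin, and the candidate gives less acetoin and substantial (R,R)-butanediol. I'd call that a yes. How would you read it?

The step we're testing is reduction of acetoin to butanediol, so let's ask what else could produce that pattern. E. coli has enzymes of its own, including glycerol dehydrogenase, that can reduce acetoin. But the vector strain has the same enzymes, grows similarly and has acetoin available, yet makes almost no diol. Background activity is therefore an unlikely explanation.

Butanediol is usually made from sugar under limited oxygen, where NADH is plentiful. Here we have acetate and yeast extract in well-aerated flasks, so respiration will compete for that NADH. This could have made a negative result ambiguous, but substantial product tells us the supply was sufficient. The yeast extract also means we cannot say that the product's carbon came from acetate. Your question doesn't depend on where the carbon came from, though, and the blank covers any diol arriving with the medium. Washing the cells limits carryover from the preculture.

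Could the analysis fool us? Butanediol is very water-soluble, so ethyl acetate recovers it incompletely. That lowers the signal in both strains, and an achiral solvent cannot favour one enantiomer. The stereoisomers have essentially identical mass spectra, so identification rests on retention time, which your chiral column and three authentic standards address. Acetoin can racemize, which might yield some meso product, but the diol's configuration is stable under this handling. Acetoin could also evaporate or be consumed, yet neither loss would explain a new (R,R) peak appearing only with the candidate.

I'd go ahead as planned and read that outcome as a yes, with high confidence. The risk of a false positive looks small, and the result supports the claim you are making: the gene gives this acetoin-producing E. coli a route to (R,R)-2,3-butanediol under these conditions.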